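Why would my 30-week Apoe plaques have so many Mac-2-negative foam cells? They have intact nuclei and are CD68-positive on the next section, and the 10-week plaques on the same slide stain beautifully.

My best bet is that these are macrophages with little galectin-3, the Mac-2 antigen. The good 10-week staining argues against a reagent problem. I'd consider three explanations, in this order:

1. Mac-2 labels only a subset of plaque macrophages, and that share tends to fall as plaques advance, so by 30 weeks it may miss many or even most CD68-positive cells. Clear CD45 or nuclear PU.1 staining would favour this.

2. Smooth muscle cells in advanced plaques take up lipid and can express CD68, with variable Mac-2. Location near the cap or media and residual ACTA2 support this, but many lose ACTA2 and some express Mac-2, so proof needs lineage tracing.

3. The older tissue was fixed or stored differently, which sharing a slide doesn't control for. Bright Mac-2 cells beside the negative ones largely exclude this. If the whole plaque is weak, titrate the primary and, for paraffin sections, compare 10 and 20 minutes of citrate retrieval at pH 6.

Start by co-staining Mac-2, CD68 and CD45 with DAPI on one section, since adjacent sections may not contain the same cells. Put Mac-2 in far red and include a no-primary control, because ceroid in old plaques autofluoresces and can mimic CD68 staining.

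For the age comparison, Mac-2 alone would probably undercount macrophages in the older plaques. Estimate macrophage content with CD68, bearing in mind the smooth muscle contribution. Separately, report the fraction of CD68-positive cells that are Mac-2-positive as a measure of phenotype, counting whole plaques in three to five sections per mouse.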